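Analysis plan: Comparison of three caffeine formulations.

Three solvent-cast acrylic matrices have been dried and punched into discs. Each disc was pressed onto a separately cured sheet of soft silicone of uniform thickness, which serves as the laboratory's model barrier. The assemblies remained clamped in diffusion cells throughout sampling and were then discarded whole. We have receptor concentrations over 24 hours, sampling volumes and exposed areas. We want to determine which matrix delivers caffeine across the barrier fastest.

We will use the standard flux analysis. Precured silicone bonds weakly to acrylic, which matters when a patch is peeled from skin and is the reason to cure wearable silicone layers directly on the dried matrix. These assemblies stayed clamped and were never peeled, so their preparation is suitable.

For each cell, we will calculate cumulative caffeine per unit area, correcting for withdrawn samples, and fit the linear region against time. We will compare the slopes between formulations, treating each cell as one replicate and reporting differences with confidence intervals.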